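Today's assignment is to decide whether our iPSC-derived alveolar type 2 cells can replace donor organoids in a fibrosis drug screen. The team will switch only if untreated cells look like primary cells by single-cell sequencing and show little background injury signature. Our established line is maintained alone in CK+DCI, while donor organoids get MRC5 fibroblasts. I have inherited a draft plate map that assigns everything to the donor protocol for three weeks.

Single-cell profiles arise from both a cell's origin and its recent surroundings, so the plate map will help create the baseline I am judging. MRC5 fibroblasts keep primary cells growing, but in about a week they reduce SFTPC in iPSC-derived cells and make a subset KRT17-positive. That transitional state resembles the very injury signature we want to screen against. Holding these fast growers for three weeks would probably raise it further, and I could wrongly advise against switching.

I will redraw the map around equal confluence on one capture day. Donor cells go in with MRC5 at day minus 21. Our line goes in at day minus 7, without feeders, at 400 cells/µL of Matrigel. Both get CK+DCI every other day. I will include uncultured donor cells, avoid any SFTPC reporter gate, and count SFTPC-low cells high in KRT17, KRT8 and CLDN4.

My recommendation must acknowledge the unequal feeders and durations. The effect has not been established across lines, so I will first compare SFTPC and KRT17 in ours after seven days with or without fibroblasts.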